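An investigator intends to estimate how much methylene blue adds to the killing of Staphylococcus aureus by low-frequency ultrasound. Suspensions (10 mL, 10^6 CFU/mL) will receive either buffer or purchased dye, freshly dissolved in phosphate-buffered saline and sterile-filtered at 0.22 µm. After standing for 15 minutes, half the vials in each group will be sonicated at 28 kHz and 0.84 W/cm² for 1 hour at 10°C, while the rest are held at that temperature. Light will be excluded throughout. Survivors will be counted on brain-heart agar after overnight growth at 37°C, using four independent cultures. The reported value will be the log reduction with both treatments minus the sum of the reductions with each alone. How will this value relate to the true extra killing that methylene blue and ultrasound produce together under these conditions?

Let's write down what the subtraction does. If dye and ultrasound kill independently, their surviving fractions multiply and their log reductions add. Whatever remains is killing beyond independent action. We have all four groups needed, matched for time and temperature, and darkness excludes ordinary photodynamic killing by room light.

Could the dye be inactive, leaving us with a false zero? Most of it would have to be missing or chemically altered. Methylene blue is a stable, well-defined compound, here freshly dissolved and protected from light, and serious degradation or reduction would show as lost colour. Some filter membranes bind it, particularly from small, dilute volumes, but that would lower the dose in both dye groups. We would still measure the interaction at the delivered concentration, which absorbance near 664 nm can confirm. Nothing here points to a bad batch.

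Next, S. aureus grows in clusters, and sonication can separate them, raising colony counts and masking some killing. However, we sonicate both with and without dye, so that shift largely cancels. To create a substantial false interaction, the dye would have to change clustering or dispersal severalfold, which we have little reason to expect.

Finally, could we run out of counting range? Starting at 10^6 CFU/mL and plating 0.1 mL, we can count roughly three to four logs of killing well and detect about five. Dye in darkness and this modest ultrasound exposure are unlikely to use up that range individually. If the combination left no colonies, we would report a lower bound.

We should therefore expect the value to be a fair estimate of the true extra killing, in log units, under these conditions. A positive value indicates more than independent killing, and a value near zero indicates little interaction. The plan can stand as written.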